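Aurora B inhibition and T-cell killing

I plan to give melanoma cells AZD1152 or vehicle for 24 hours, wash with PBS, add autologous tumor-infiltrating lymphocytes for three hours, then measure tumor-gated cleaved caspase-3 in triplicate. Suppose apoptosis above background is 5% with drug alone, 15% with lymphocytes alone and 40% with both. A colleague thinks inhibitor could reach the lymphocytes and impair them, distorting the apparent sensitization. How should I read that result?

Your colleague's concern depends on how much drug survives the wash. Most leaves with the medium and PBS, although some retained inside the melanoma cells could diffuse out and reach the lymphocytes. That diluted residue would then have only three hours to act. Aurora B inhibition mainly harms cells passing through mitosis, whereas killing over this interval uses preformed granules and needs no division. Any impairment should be small, and it would lower the combined value, so it cannot explain the excess you see.

The other place to lose signal is the tumor cells themselves. Washing can remove detached, dying cells, and late apoptotic cells can fragment and leave the gate. However, your drug-only sample undergoes the same wash, and fragmentation within three hours should be modest and would tend to understate killing. Just make sure your gate includes the enlarged, polyploid cells that the drug produces.

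I would read this as real sensitization. Independent effects predict about 19% apoptosis, calculated as 1 − (0.95 × 0.85), and you have 40%, roughly twice that. AZD1152 pretreatment makes these melanoma cells more susceptible to lymphocyte-induced apoptosis, and carryover is unlikely to distort that conclusion meaningfully.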